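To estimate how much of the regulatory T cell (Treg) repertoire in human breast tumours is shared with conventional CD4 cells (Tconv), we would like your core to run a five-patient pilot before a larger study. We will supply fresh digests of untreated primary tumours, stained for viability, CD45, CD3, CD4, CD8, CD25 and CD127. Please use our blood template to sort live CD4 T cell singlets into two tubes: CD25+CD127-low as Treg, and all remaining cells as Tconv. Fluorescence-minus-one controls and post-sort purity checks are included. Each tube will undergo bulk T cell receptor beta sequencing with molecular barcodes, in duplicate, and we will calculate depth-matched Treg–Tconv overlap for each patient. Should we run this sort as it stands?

The overlap will only mean something if each tube holds the lineage on its label, because one clone split across both tubes counts as sharing. Sampling depth and amplification bias are reasonably covered by barcodes, duplicates and depth matching. Dead cells and doublets are gated out, and the purity checks will reveal mechanical sorting errors.

That leaves the gate itself. CD25+CD127-low identifies Tregs well in blood, where few conventional cells have recently met antigen. In a tumour, activated Tconv can raise CD25 and lower CD127, entering the Treg gate while their less activated sisters remain outside it. Conversely, any Tregs with dim CD25 will land in the Tconv tube, since it takes all remaining cells. Both errors create apparent sharing between lineages that might have no clones in common.

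Could the effect be too small to matter? Activated cells are especially likely to belong to expanded clones. If a conventional clone has 200 cells in the sample and just 5% cross the gate, it contributes ten cells to the Treg tube, potentially enough to appear in both duplicates. The true misclassification rate is unknown, but it could rival the sharing being estimated.

The existing controls would not expose this. Fluorescence-minus-one controls define background, and a CD25+CD127-low conventional cell passes the purity check perfectly. Bulk sequencing then discards the link between receptor and cell identity, preventing later correction. A tighter gate would help only partly, as would FOXP3 staining alone, because activated human Tconv can also express FOXP3. Distinguishing the lineages needs several markers read alongside each cell's receptor. That costs depth, but should still capture the expanded clones most at issue.

I would therefore not run the sort as it stands. For these five patients, sort total live CD4 T cells for paired single-cell RNA and T cell receptor sequencing. Assign Tregs by a combined programme, including FOXP3, IKZF2 and CTLA4 with low effector cytokine expression, and calculate depth-matched overlap with ambiguous cells reported separately.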